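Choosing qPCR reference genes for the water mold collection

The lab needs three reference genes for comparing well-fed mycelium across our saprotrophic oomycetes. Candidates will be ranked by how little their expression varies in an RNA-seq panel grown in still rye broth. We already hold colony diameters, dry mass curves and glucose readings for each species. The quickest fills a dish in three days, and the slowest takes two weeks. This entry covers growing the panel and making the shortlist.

A shortlist drawn from large mats may reject good genes because some species were responding to nitrogen shortage. Half the free amino acids can be gone at only 20% surface coverage. Our existing records cannot reveal this, since mass keeps rising after amino acids run out and glucose can outlast them.

1. Use one broth batch at one depth, such as 3 mm, and save some uninoculated. Depth sets the food supply, and the saved broth is your reference.
2. Pilot each species, collecting broth from about 10% to 80% coverage, because consumption rates differ. Coverage is (colony diameter / dish diameter)², so 20% coverage is just 45% of the diameter.
3. Filter out hyphae and precipitate protein so that you measure the free pool. Determine amino acids and ammonium on an amino acid analyzer. Ninhydrin with a glycine standard is cheaper, but also detects ammonium.
4. Divide each spent concentration by the reference concentration. Starting from 20% coverage, find a size for each species that leaves about half or more. This decision matters most, so pool small mats if RNA is scarce.
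5. Freeze and assay broth from every panel dish at harvest, because inoculum vigor shifts the timing.
6. Apply a preset window before sequencing to keep depleted cultures out of the ranking. A window of 40–70% remaining is reasonable but untested.
7. Confirm that residual concentrations are similar across species, and report them. Equally exhausted cultures do not qualify, because species respond differently to exhaustion.
8. Rank the candidates using accepted cultures. Check the finalists in younger mats too, since half-depleted cultures are not proven to be unaffected.

Repeat the pilot for any new species, depth or medium, following whichever nutrient runs out first. The coverage guide does not hold for agar, shaken flasks or host tissue.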